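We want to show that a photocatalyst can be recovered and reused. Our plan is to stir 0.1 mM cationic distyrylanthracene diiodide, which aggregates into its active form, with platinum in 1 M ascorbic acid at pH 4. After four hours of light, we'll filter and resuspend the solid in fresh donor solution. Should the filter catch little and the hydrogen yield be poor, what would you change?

Every cycle exposes a trace component to an enormous amount of something assumed merely to assist. Under those conditions, minor side interactions can dominate. In mildly acidic bacterial cultures, for example, concentrated phosphate can make an otherwise helpful organic acid suppress growth, possibly by raising ionic strength.

Your counterpart to that buffer is ascorbate, although here the ion's identity matters more than the salt level. It dissolves this dye, probably through counterion exchange, leaving it inactive and free to pass through the filter. You would wrongly call it unrecoverable.

Build the solid deliberately by adding sodium iodide to 25 mM. This charge-diffuse anion becomes part of the aggregate and is compatible with hydrogen evolution on platinum. Include it in each fresh donor solution too, or the recovered dye may redissolve. Test both filtrate and solid, where the activity should stay. Resist growing larger crystals by heating and slow cooling to ease filtration, because that sacrifices roughly nine-tenths of the output.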